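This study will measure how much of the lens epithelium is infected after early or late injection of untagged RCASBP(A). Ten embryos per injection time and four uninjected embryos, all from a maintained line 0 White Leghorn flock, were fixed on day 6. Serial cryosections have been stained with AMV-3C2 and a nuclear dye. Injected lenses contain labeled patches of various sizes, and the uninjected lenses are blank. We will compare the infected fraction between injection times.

A hasty analysis would discard these images as unreliable and spend the remaining sections on envelope staining that the question does not require. Gag staining does overstate infection in ordinary chickens, including SPF stock, because endogenous subgroup E proviruses make clone-like patches in some embryos and not others. In those birds, a few blank controls are insufficient and a subgroup-specific envelope marker is needed. Our embryos are line 0, which was bred to lack those loci. That source of Gag is absent, so we will score AMV-3C2 labeling as infection.

1. We will set one intensity threshold from the uninjected sections, which measure ordinary staining background.
2. An observer blind to injection time will count labeled and total epithelial cells in every fifth lens section.
3. We will divide labeled cells by total cells for each embryo, treating the embryo as the experimental unit.
4. We will report the difference between group means with a 95% confidence interval.

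The result will describe infection. Any claim about transgene expression would need its own assay.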